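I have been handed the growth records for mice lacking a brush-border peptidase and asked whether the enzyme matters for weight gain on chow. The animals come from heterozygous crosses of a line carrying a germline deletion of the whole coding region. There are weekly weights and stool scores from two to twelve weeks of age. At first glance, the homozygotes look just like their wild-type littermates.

Body weight reflects the whole intestine, so normal patches can probably cover for mutant ones. That worries me when a Villin-Cre line recombines only some crypts. Reports on such masking are mixed, and with a conditional knockout I would check by staining for surviving protein.

These homozygotes, however, inherited the deletion in every cell. There is no recombination step for a crypt to escape. I will compare littermate growth curves as usual, accounting for sex, litter and repeated weighing. If they match, I will report no detectable effect on chow, with a confidence interval.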